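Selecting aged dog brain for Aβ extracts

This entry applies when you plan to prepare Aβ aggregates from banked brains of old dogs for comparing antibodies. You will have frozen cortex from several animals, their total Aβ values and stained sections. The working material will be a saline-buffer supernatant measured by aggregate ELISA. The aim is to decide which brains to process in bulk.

An aggregate reading comes from whatever enters the buffer, survives the spin and binds both antibodies, so it need not follow total Aβ. In 18-month-old mice, low-burden tg-UppSwe exceeds tg-ArcSwe and tg-Swe in 3D6-3D6 signal at 16,000 g but falls below them at 100,000 g. In dogs, treat such a switch as something to check for.

1. Fix your fraction and antibody pair first, because rankings from other conditions may not transfer.
2. Bead-homogenise several pieces per brain at 1:5 in Tris-buffered saline, and spin for one hour at 16,000 g and 4 °C. Replicates reveal the scatter.
3. Mix and split each supernatant. Spin half at 100,000 g and keep half cold in a matching tube, so that only the spin differs.
4. Assay dilution series against amyloid-free brain. The loss measures sedimentation without identifying the material's source.
5. Do not select by diffuse plaques, since their link to yield is unproven.
6. Process the brains with the most signal in your intended fraction, treating differences within scatter as ties, and record the spin.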